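A microbiologist would naturally assume that nitrite appearing in a benzene-fed culture reflects benzene breakdown. In very dilute communities, however, it can accumulate before any benzene is used, probably because other microbes are feeding on the medium's vitamins.

Similarly, HIV protein in culture fluid is read as released particles. An assembly-blocking drug can increase the protein while particles dwindle, probably through escape of soluble protein. Both readouts have a second contributor.

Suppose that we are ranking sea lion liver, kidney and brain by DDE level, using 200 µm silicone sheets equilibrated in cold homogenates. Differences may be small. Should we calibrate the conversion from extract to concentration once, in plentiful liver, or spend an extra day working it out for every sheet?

One calibration presumes that a total has the same makeup everywhere. If a side contribution varies, the ranking partly reflects that instead.

| Total | Target | Extra |
|---|---|---|
| Nitrite | Benzene use | Other metabolism |
| Viral protein | Particles | Soluble protein |
| Extracted DDE | DDE in silicone | DDE in absorbed lipid |

If liver gives the highest lipid uptake, its calibration will overcorrect the others, probably brain most.

Spend the day. Organs differ twofold or more in uptake, and fat content doesn't predict it. Rough expectations, from few animals, are 0.3% for brain and 0.6% for leaner kidney. Use a microbalance to weigh each sheet beforehand and after wiping, rinsing and drying. Divide its concentration by 1 + Kf, where f is its own fractional gain and K is the lipid/silicone partition coefficient (fallback, 23).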